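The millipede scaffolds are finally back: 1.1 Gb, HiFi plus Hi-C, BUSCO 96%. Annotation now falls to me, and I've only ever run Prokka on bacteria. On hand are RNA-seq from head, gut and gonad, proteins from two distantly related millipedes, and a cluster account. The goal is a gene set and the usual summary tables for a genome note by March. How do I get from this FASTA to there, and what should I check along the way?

I'd softmask repeats and run BRAKER3 from its container, allowing about a month.

1. Screen for contamination with BlobToolKit, remove mitochondrial scaffolds and finalise names.
2. Run RepeatModeler2, then RepeatMasker with -xsmall. Both can miss long satellites, which may become false genes, so run Tandem Repeats Finder on a copy with interspersed repeats hardmasked. Merge both sets of intervals for your softmask and repeat total.
3. Align RNA-seq with HISAT2 --dta, investigating mapping below about 70%.
4. Give BRAKER3 the softmasked genome, BAMs, and OrthoDB Arthropoda plus your millipede proteins.
5. Check for protein BUSCO near 96%, using one isoform per gene, and roughly 12,000 to 25,000 genes. Far more suggests repeats, while low completeness calls for relaxing TSEBRA's filtering. Inspect some models in IGV.
6. Add functions with InterProScan and eggNOG-mapper, and generate tables with AGAT. Report repeat class percentages as approximate, since they vary by pipeline.

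Register your BioProject and locus tag prefix early, because submission can take weeks.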